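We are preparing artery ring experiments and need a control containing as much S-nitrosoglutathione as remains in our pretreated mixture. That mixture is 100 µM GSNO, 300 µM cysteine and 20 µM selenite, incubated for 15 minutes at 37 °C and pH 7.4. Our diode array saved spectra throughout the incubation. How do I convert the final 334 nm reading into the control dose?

That conversion could have you dosing tens of micromolar GSNO to match a mixture containing essentially none. Decomposition probably finishes around five minutes, and secondary products then rebuild the absorbance, even after A500 subtraction.

Graph A334 − A500 across the saved spectra and take its lowest point. Remaining GSNO is at most 100 µM × A_min/A_start, with A_start measured on GSNO alone. If the 334 nm band disappears and broad absorbance follows, including at 480 nm, treat the GSNO as spent and leave it out of the matched control.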